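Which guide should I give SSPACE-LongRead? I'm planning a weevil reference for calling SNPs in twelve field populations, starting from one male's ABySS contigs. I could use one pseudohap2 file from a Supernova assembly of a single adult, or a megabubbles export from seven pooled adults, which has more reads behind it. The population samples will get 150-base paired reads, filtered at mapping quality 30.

Best answer: Ask how many times each candidate spells out a given stretch of chromosome. A template that holds several versions of one thing can pass them all to whatever is built from it, with nothing left to mark them as equivalent.

Megabubbles output holds both haplotypes of phased regions, and SSPACE-LongRead can carry them into your scaffolds as separate loci. Reads that fit both copies would then fail your quality filter, while others would sort by allele. You would lose real SNPs and could conclude that the populations are less diverse than they are.

So take the single adult's file. A redundant guide can leave many or most of the normally single-copy BUSCO genes doubled, even when the contigs had almost no duplicates. Don't take the pseudo-haplotype on trust, though, as it may retain haplotigs, which are spare allelic copies. Run BUSCO on it, plot read depth for a peak at half the usual value, and see whether it outruns that adult's k-mer size estimate. If haplotigs show up, use Purge Haplotigs and test again before you scaffold.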